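How can a large difference go unnoticed in careful measurements? Male fruit flies have markedly enlarged regions in the upper brain, but these ignore the traditional anatomical borders. Measuring each traditional compartment whole buries the enlargement among tissue that hardly differs.

The Canadian FRAX calculator, which predicts bone fractures, records earlier breaks simply as yes or no. People with several old fractures are grouped with people who had one, so their risk is underestimated. In both cases, the chosen category is broader than the effect.

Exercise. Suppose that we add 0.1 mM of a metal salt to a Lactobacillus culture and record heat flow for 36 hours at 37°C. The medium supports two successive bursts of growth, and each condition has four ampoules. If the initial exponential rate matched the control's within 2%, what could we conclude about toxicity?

Solution. A single score is speaking for components that need not move together, so steady or opposing components can mask a responsive one. Like the calculator's "yes", one initial rate covers different states, here different combinations of maximal rate and nutrient saturation. The second burst is an overlooked region, lying wholly outside the measurement. We could conclude only that early growth is unchanged. Calling the salt nontoxic might miss a large effect.

To find out, plot heat flow against cumulative heat and fit each phase separately for maximal rate r0 and half-saturation constant Hf. For matching phases, calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. The control lies at (0.5, 0.5). Movement straight down means a lower maximal rate, movement toward the origin means lower apparent affinity, and horizontal movement means compensation. Report both coordinates for both phases.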